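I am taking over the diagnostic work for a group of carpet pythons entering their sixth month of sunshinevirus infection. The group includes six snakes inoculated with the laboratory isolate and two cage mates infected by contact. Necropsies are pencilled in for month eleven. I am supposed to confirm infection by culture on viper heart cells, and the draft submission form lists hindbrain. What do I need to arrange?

I can see why hindbrain is on the form, since the brain is where lesions turn up most consistently. But from about four to twelve months into this infection, brain supernatant yields no virus on these cells. If I follow the form, I will get negative results from infected snakes. Choosing other specimens matters more than anything else I can arrange.

The urgent part is sampling the live animals. Oral-cloacal swabs with high loads do yield virus, and that is established through roughly month eight, so I have a couple of months in that window. I will swab every snake weekly into 3 mL of sterile phosphate-buffered saline, run quantitative PCR (qPCR), and pick the high-load samples. Their fluid will go through a 0.45 µm filter to keep contamination down, and then on to culture. I have no comparison showing that this beats unselected or unfiltered swabs, but it works, including in some snakes whose tissues later give nothing.

For month eleven, I will request liver and kidney. I can pool them for each animal or run them separately. They often yield virus from inoculated pythons, which covers six of mine. They can fail after infection by contact, so I must be especially careful never to skip a swab from the two cage mates.

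I still want the brains. Part of each goes for histology, and I will hold material for qPCR and viral staining. Perhaps immune injury leaves lesions with little virus, or perhaps our method misses virus that remains there, but neither possibility changes my specimen list.

When I report, I will name the specimen and date for each culture. I will not call a snake or its brain virus-free because nothing grew.

Today I will order swabs and filters, and change the culture line on the form to liver and kidney.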